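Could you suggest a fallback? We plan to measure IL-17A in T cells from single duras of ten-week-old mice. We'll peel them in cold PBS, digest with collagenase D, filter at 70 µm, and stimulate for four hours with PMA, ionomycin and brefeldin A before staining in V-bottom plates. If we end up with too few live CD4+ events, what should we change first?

I'd look at where you ask freshly extracted cells to endure hours of further provocation. Cells respond to extraction, and carry that response into whatever follows. Sequencing laboratories meet this when tissue turns on stress genes during dissociation, even in the cold.

Your digest probably leaves the cells less tolerant of the stimulants, although that explanation hasn't been tested. The resulting losses would look like poor extraction and make each mouse's percentage unreliable.

So swap the steps, stimulating the dura whole before digesting it. Viability is reported to be substantially better, though I can't give you a figure. Submerge it in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Follow with 30 minutes in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Judge the change by absolute live counts, because disintegrated cells escape the viability dye.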